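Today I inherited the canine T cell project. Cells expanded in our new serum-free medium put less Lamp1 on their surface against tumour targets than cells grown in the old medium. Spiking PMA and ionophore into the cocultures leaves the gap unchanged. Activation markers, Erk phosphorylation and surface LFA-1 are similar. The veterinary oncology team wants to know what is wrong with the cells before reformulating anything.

My first thought is faulty granules, but the drugs only get around early TCR signalling. The cells may still need integrins to hold a target before they secrete much. Having LFA-1 on the surface doesn't tell me whether it binds or pulls.

I need four conditions for each medium, read at 90 minutes: unstimulated, drugs, targets, and drugs with targets. I'll begin at 10 ng/mL PMA and 1 µM A23187. The number that matters most is Lamp1 in the combined wells minus Lamp1 in the drug wells. If only that shrinks, I suspect contact. If the drug response itself falls, and old-medium cells give a clear signal, I suspect secretion.

I'll also label T cells and targets in different colours and divide double-positive events by all T cell events, which captures failures that imaging pairs would miss.

This reasoning rests mainly on mouse cultures, and not every lab finds the same. I'll check it in dog cells with a canine-reactive LFA-1 blocker and an isotype control, after confirming that the targets express ICAM-1.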